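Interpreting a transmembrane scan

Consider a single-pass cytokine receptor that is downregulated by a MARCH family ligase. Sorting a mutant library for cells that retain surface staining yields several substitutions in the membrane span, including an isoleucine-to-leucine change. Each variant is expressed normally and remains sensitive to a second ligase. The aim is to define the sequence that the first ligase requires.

These results show only that certain substitutions are incompatible with downregulation. However mild or ligase-specific, a new side chain can disrupt a helix whose native sequence is unnecessary.

Before proposing a motif, exchange the whole hydrophobic segment for polyvaline of matching length. Leave the boundary anchors, juxtamembrane regions and cytoplasmic lysines intact, and verify comparable surface expression, without which the test is uninformative. Calculate susceptibility as 1 − (log P − log B)/(log M − log B), where P, M and B are geometric mean staining with ligase, without ligase and without receptor. Include wild type and a resistant tail truncation.

Continued downregulation means that the replaced side chains are dispensable and the point mutants probably interfere. Resistance supports a requirement, especially if the second ligase still works, and candidate residues can then be added back. In either case, check native valines with polyleucine and scan both juxtamembrane regions.

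The evidence is too limited to say how often point mutants mislead in this way, and neither outcome establishes direct contact.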